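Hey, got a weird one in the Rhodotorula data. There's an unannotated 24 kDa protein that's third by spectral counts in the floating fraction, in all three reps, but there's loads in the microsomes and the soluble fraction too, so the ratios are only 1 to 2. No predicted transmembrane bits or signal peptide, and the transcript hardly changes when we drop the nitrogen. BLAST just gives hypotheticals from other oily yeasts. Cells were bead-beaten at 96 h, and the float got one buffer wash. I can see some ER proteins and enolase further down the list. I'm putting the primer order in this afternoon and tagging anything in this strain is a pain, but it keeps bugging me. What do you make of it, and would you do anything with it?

I'd order the primers today and tag it. Being third in the float in all three reps is reason enough, and ratios of 1 to 2 don't rule out a coat protein. Ratios compare shares of each sample, so carryover may dilute it in the float while bead-beating sheds coat or small droplets into the other fractions. The flat transcript and lack of membrane segments say little, since both fit real droplet proteins too.

It could still be an abundant soluble protein carried into the float, as the enolase and ER proteins show that one wash left carryover. Abundance is only a rough guide and may not hold in your yeast, so the tag has to settle it.

Before transforming, check that your droplet markers, such as the perilipin-like Ldp1, are abundant in the float, and stain for intact droplets if you have fresh material. If both look good, the prep is usable even if the markers also score only 1 to 2. Don't use their ratios as a cutoff.

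Meanwhile, run an AlphaFold model through Foldseek, which often identifies folds that BLAST misses, and look for amphipathic helices. Order primers for tagging either end, since they're cheap, and look for rings around stained droplets in starved cells.

Next prep, split the float and compare one wash with three, including one with 0.5 to 1 M NaCl. Staying with Ldp1 while enolase falls away would strengthen the case, though salt can also strip real peripheral proteins.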